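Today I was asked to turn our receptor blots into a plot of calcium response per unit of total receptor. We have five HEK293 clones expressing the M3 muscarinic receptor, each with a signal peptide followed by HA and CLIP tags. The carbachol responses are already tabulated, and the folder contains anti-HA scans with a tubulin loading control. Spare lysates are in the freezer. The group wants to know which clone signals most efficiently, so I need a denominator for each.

Dividing by the HA signal could rank these clones wrongly. Even after denaturation, anti-HA can miss the predominant mature, N-glycosylated receptor, making a clone with little precursor look unusually efficient. I'll blot with anti-SNAP that recognizes CLIP, including parental cells and cells given about 6 µM tunicamycin during expression. Receptor bands should be absent from parental cells, and tunicamycin should deplete the slower, mature band in favor of a faster one. My denominator will be (mature + immature) / tubulin, all background-subtracted. Evidence for this blind spot is limited, so I'll compare both antibodies on identical lysates.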